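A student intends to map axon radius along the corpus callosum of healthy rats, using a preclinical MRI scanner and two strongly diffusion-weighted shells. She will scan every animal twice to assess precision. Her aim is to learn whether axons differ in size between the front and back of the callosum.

1. Would matching rescans validate her radii?

No. In healthy human corticospinal tracts, spherical-mean and spherical-variance radii each repeat, yet differ systematically. Rats therefore need checking.

2. Could she use spherical variance alone?

That is unsafe. It cancels simulated somas, but simulated astrocytes and oligodendrocytes inflate both estimates.

3. What should she do?

She should average zeroth- and second-order harmonic norms within coherent callosal segments, calculate both radii and compare them pairwise. If her pipeline recovers synthetic cylinders and no plausible diffusivity reconciles the estimates, she should report two effective MR radii without naming a cause.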